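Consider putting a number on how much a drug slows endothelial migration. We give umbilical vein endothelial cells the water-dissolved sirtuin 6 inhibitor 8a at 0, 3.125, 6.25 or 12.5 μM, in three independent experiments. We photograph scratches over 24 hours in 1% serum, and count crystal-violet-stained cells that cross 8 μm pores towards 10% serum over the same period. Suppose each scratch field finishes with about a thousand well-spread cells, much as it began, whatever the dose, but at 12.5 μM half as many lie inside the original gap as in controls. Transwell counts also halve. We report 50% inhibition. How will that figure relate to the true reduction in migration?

A scratch fills as cells crawl in or divide, and a transwell count depends on how many cells survive to cross, so a drug that simply poisoned cells could lower both readings. To halve our counts that way, however, 8a would have to leave many cells rounded, detached or missing. Instead, we finish with about a thousand well-spread cells per field at every dose, much as we started, so neither death nor division explains the difference. We have the same number of cells, with half as many reaching the gap, and the transwells agree. Our 50% is therefore a fair estimate of the true reduction in migration at 12.5 μM over 24 hours.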